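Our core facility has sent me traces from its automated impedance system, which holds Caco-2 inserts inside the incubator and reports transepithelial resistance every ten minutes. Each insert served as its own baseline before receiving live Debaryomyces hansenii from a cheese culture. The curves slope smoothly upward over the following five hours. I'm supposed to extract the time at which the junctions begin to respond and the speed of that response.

A quick curve fit would give me a "tightening rate" that might have nothing to do with junctions. Fixed electrodes reduce handling noise, but the current still crosses both the monolayer and whatever lies on it. Live yeast tend to elevate resistance through about hour six, and can do so while junctions weaken. Deposited yeast are a plausible, unconfirmed explanation. Normalizing to baseline won't help, since the yeast arrived afterward.

I'll request another run with inserts I can sample. Both exposed and unexposed wells will get Lucifer Yellow on the apical side at 1 mg/mL. I'll measure basal fluorescence (425 nm excitation, 540 nm emission) on addition and hourly for a minimum of seven hours. My statistic will be 100 times the exposed increase divided by the unexposed increase. Clearly exceeding 100 signals leakiness, and falling short supports tightening.

Dye lags behind junction changes, so for timing I'll add ZO-1 and occludin blots at hours two, four and six, plus a viability check. I don't know how strongly this species shows the bias, so I'll include two doses and a harmless reference yeast. Until then, I can't assign an onset or a rate.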